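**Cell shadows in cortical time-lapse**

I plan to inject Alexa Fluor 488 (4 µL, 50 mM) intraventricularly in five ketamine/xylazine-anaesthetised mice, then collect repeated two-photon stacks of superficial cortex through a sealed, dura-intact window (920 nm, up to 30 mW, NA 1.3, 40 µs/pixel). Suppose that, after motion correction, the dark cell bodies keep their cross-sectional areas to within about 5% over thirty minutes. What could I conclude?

Your outlines depend on dye around the cells, so bleaching could in principle weaken contrast and shift the apparent edges. However, two-photon excitation is confined to the focus, and free dye diffuses across tens of micrometres in seconds, replenishing it from a large unilluminated reservoir. Even with your fairly long dwell time, little depletion is likely. Moderate dimming from bleaching or clearance would also leave an edge's half-height position unchanged, and to fake stability it would have to cancel a real size change almost exactly.

The injection adds fluid and solute, which could alter cell volume. But 200 nmol of dye plus counterions is roughly under 1% of the brain's dissolved solute, so a substantial sustained osmotic effect in cortex is unlikely.

You could conclude that these cell bodies stayed stable in size, and that your labelling supports repeated measurement for thirty minutes without appreciable progressive swelling or shrinkage. A 5% bound on area corresponds to about 2.5% in diameter, or roughly 7.5% in volume if changes are uniform. That applies to the imaged period under ketamine/xylazine, and leaves open changes before the first stack or in fine processes.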